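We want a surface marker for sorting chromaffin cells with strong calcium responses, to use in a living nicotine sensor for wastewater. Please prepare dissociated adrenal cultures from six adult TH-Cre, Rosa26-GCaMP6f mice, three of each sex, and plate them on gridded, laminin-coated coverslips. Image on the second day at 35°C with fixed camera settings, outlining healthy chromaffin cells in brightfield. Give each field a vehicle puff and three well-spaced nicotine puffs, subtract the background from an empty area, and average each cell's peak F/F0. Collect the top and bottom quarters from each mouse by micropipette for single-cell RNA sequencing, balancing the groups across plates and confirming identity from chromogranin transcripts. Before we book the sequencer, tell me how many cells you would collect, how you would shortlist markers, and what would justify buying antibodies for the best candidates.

My ranking only helps if a large F/F0 means a large calcium response. Each cell holds a finite amount of GCaMP6f, and a strong nicotine puff could fill nearly all of it. Every good responder would then reach its ceiling, and the ratio would mostly reflect how dim it was at rest. I could end up sequencing differences in resting calcium. Without a stated dose I can't tell how likely that is, but a wastewater sensor needs sensitivity to weak stimuli anyway.

At the other extreme, a cell could have no indicator. TH-Cre may not recombine in every chromaffin cell, and brightfield outlining would admit the ones it missed. Their autofluorescence would survive background subtraction, giving a ratio near one and a place in my bottom quarter, with perfectly good chromogranin transcripts. Even a modest fraction would dilute that group badly.

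Desensitisation worries me less because the puffs are well spaced. Vehicle puffs cover mechanical responses, while comparisons within mice and balanced plates handle animal and batch effects. Picking could induce stress transcripts, but should do so in both groups.

Before booking, I'll run a nicotine series on spare coverslips, ending with ionomycin, and choose a dose that leaves strong responders well below their ceiling. I'll also rank only cells whose resting fluorescence clearly exceeds that of reporter-free chromaffin cells. From about 96 eligible cells per mouse, I'll collect 24 from each extreme, 288 altogether. I'll sum counts by mouse and group for a paired comparison, shortlisting surface proteins with accessible extracellular domains that are enriched in at least five mice. I'll buy antibodies for the best two or three if they show roughly twofold enrichment, appear in most strong responders and few weak ones, and have clones suitable for live staining. Sorting fresh cells must then enrich for strong responses before I call any of them a marker.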